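**Extracting fungal DNA from spores on adhesive film**

Soaking fungal spores off adhesive PCR film with acetone or ethanol, discarding the film and extracting the dried residue can lose the entire qPCR signal, so a loaded sampler appears empty. Bead-beating the film itself can recover about as much DNA as extracting spores without film. Both observations rest on limited data.

The cause of the loss is unknown. Solvent may interact with the glue and disrupt purification, or spores may simply stay on the film or tube wall. Direct extraction avoids both possibilities. With any sampler, material left behind before lysis cannot be measured.

Use Bio-Rad Microseal 'B' film (MSB1001B), skip the solvent and bead-beat the film. For a workable recipe, loosely fold a 3 × 1 cm piece in half, with only its edges touching, and put it in a PowerSoil Pro bead tube with 800 µL of the kit's lysis solution. Run two sets of three 45-second cycles at 4.5 m/s with 15-second pauses, icing after each set. Finish the kit protocol and elute in 36 µL of C6. Do not count on detecting fewer than about 100 spores per piece, and allow for occasional failures above that.

Comparable recovery holds for this film and kit with *Aspergillus* and *Talaromyces* spores dried on from liquid. Natural outdoor deposits also give sequenceable DNA, although the fraction recovered isn't established. A different adhesive or kit might well change the result. Other PCR films can yield less in the field, and carbon tape can shed its adhesive during extraction and give no signal. Good recovery shouldn't be assumed just because an adhesive stays intact.

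With a similar film, default to direct extraction, which takes less work, and run a spike test before committing field samples.

Dry about 10,000 spores onto each piece. In triplicate, compare direct beating, any release method you use and film-free spores, including a blank film. Add known DNA to an aliquot of each extract. If it amplifies late, dilute or clean the extract and retest. Accept recovery within about twofold of film-free spores, confirmed at your expected field load.

Washing or lifting spores off intact remains right for culture or microscopy, because beating destroys them. Spores already in a glue-free suspension need only ordinary kit extraction.

For DNA work, keep a release method that already passes recovery and inhibition checks on your sampler at realistic loads. Otherwise, bead-beat the film, and change the adhesive or lysis conditions if recovery stays low without inhibition.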